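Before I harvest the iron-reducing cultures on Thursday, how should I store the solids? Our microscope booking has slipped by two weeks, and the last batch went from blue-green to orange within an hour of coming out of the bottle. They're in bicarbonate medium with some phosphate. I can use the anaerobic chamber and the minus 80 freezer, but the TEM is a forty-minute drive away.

Keep them wet and anoxic, since that colour change suggests green rust oxidising, possibly alongside vivianite. If two more weeks of incubation is acceptable, simply delay harvesting. Otherwise:

1. Harvest in the chamber, keeping the solids in a little spent medium.
2. Seal in glass serum vials with thick butyl stoppers, and store dark at 4 °C. Avoid the minus 80, since freezing can alter the solids and make stoppers leak.
3. Make grids in the chamber the day before, rinsing briefly with anoxic water and drying there.
4. Transport them in an airtight jar packed in the chamber with an oxygen scavenger. Use an air-free holder, or load within a minute or two.

Green rust can age even anoxically, so get sealed-sample XRD on Thursday if possible.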